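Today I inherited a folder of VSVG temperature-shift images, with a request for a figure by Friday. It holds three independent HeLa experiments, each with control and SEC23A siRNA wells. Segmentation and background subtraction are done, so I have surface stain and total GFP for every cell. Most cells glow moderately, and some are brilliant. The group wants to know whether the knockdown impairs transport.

I'm tempted to exclude the brilliant ones, but SEC23B probably covers modest loads, so those cells are where lost capacity should show. One average would bury them too. I'll keep them if they're healthy and unsaturated, and fix shared GFP boundaries per experiment, calling the control's top fifth high and halving the rest. Then I'll report knockdown over control median surface/total for each class separately, with high as my main comparison. That cutoff is only a starting guess, so I'll move it and see whether my answer holds.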